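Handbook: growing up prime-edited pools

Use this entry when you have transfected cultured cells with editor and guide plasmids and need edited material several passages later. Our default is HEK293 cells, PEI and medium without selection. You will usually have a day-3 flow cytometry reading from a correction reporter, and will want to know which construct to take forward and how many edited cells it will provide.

1. **Do not plan from day 3.** Expect the fraction to fall, even for a harmless edit. Edited cells probably received the most PEI and DNA and consequently lag or die. After d lost doublings, fraction p becomes p/[p + (1 − p)2^d], so one doubling can cost nearly half.

2. **Repeat the reading every three days until it is stable.** Report late divided by early as retention. Compare constructs on the same day, or timing will distort the ranking.

3. **Test fitness after recovery.** Sort positives and negatives and rest them. Mix positives 1:1 with negatives and, separately, with parental cells. Read every three days for twelve days. Flat mixtures beside a falling pool indicate delivery. Each new edit needs its own test.

4. **Check for reporter silencing.** Grow cells with and without selection for a reporter-linked marker, because edited cells that go dark also lower the count.

5. **Try gentler reagents.** Pick by late yield, since some loss usually remains.

6. **Integrate if delivery still limits you, using CAG to drive the editor.** Put editor and guide on piggyBac. The standard CMV promoter can perform badly after integration, possibly through silencing. Link puromycin resistance to the editor through P2A and select continuously so that edits accumulate over weeks. Keep a transient comparison, because success varies between labs.

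7. **Check expression before changing guides.** Low editing after about a week of selection may mean too little editor, which a new guide will not fix.

8. **Excise before cloning, because some clones resist removal.** Treat the pool with excision-only transposase, apply thymidine kinase counterselection, and confirm by quantitative PCR, as unexcised cells can survive.

9. **Repeat the time course for each cell type and reagent.** Evidence for the decline is thin, and toxicity is unproven. Pluripotent cells given a stem cell lipid reagent may show no drop, so watch seeding density and silencing there.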